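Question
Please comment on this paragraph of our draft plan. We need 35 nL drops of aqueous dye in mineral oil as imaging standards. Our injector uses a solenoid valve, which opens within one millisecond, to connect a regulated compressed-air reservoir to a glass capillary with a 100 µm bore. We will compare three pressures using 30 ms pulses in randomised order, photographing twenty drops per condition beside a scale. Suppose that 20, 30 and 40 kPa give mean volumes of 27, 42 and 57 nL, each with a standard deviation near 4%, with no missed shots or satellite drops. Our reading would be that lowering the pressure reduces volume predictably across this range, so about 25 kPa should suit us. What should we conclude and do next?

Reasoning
Let's see whether the numbers behave as the hardware should. Each extra 10 kPa adds 15 nL, so the slope is 1.5 nL per kPa and the line reaches zero volume at 2 kPa. Taking a typical water and oil interfacial tension of a few tens of millinewtons per metre, the capillary pressure at a 100 µm opening is about 1 to 2 kPa. That fits viscous flow with a small threshold rather well.

My first worry would be that the valve spends much of the pulse opening, making delivery erratic. But it takes at most one millisecond out of thirty, and the reservoir is already at regulated pressure. Any lag in filling the tubing is included in your calibration, because you will keep the same pulse length.

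Could lowering the pressure bring you to a point where surface tension stalls the flow or drops form unreliably? That would matter near the threshold, but 25 kPa is roughly ten times higher. It also lies between two tested settings that both gave tight volumes without misses or satellites, so I see no reason for a different regime there. Gradual clogging or warming could imitate a pressure effect in an ordered series, but randomisation and the small scatter argue against that.

Then there is the conversion from photograph to volume, which would mislead if the drops were flattened. A 35 nL sphere is about 0.41 mm across, and at that size interfacial tension far outweighs gravity in oil. Nothing you describe suggests squashing or spreading. As for precision, 4% in volume is only about 1.3% in diameter, and twenty drops fix each mean to about 1%, apart from any error in the scale.

So I am confident in your reading, and the paragraph can stand. Interpolation puts 35 nL at 25.3 kPa, while 25 kPa should give 34.5 nL, a difference smaller than the variation between drops. Go ahead and make the standards at about 25 kPa with the same capillary, liquids and 30 ms pulse.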